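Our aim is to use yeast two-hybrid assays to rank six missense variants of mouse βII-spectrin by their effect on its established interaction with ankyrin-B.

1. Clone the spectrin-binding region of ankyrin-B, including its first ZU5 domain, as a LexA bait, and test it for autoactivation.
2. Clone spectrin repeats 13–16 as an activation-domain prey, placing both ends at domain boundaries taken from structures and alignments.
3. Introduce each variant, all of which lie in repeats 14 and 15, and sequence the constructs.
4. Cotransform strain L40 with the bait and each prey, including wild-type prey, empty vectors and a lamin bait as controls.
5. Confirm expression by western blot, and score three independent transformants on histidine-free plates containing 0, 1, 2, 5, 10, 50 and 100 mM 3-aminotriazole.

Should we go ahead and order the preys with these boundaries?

All six variants lie in repeats 14 and 15, which together form the surface that the first ZU5 domain of ankyrin recognises. A prey spanning repeats 13 to 16 therefore contains the binding site with a whole repeat on either side, and the bait contains the matching domain.

My first concern with any spectrin fragment is where it is cut. The last helix of one repeat runs continuously into the first helix of the next, so a badly placed end can loosen the neighbouring fold and exaggerate the effect of a mild substitution. Here the ends come from structures and alignments, and any fraying should be absorbed by repeats 13 and 16. The linker between 14 and 15, which helps set the angle needed for binding, stays intact. I also wonder whether four repeats could be too bulky or could hide the site, but this is a modest size for a prey, and the repeats extend as a rod, so I expect neither problem.

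Next I ask whether growth could mislead. A bait that activates transcription by itself would make every variant look competent, but that is tested directly, and the empty vectors and lamin bait cover nonspecific activation by the preys. A variant could appear to lose binding because little protein accumulates, which the western blot should reveal. Sequencing excludes stray mutations, and three transformants guard against an odd colony.

That leaves whether the assay can rank the variants at all. On a single selective plate, strong and moderately weakened interactions might grow equally well. This series runs from no inhibitor to 100 mM, with close spacing at the low end, so it has a good chance of separating both weak and strong binders against the wild type. Some variants may tie, and the order will describe interaction strength in yeast without giving affinities, but that suits the stated aim and would not improve with different ends.

I am confident that the design is sound. Go ahead and order the preys with these boundaries.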